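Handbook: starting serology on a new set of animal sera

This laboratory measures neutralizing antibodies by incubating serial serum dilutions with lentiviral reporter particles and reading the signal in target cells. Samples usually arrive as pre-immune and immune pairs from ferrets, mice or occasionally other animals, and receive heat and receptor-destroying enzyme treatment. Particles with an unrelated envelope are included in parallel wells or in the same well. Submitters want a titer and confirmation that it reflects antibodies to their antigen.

1. **Choose the control envelope by species.** For ferrets, begin with RdPro, a modified envelope from the feline endogenous retrovirus RD114. Their sera can neutralize the customary VSV-G nonspecifically, even after enzyme treatment and an hour at 56°C. Either envelope suits mice, and VSV-G is more convenient. Test both for other species.
2. **Run a pilot on several serum pairs.** Match the real assay's cells, backbone and treatment. Include the entire dilution range, because interference is most likely where serum is most concentrated. The ferret evidence is sparse and does not establish how strong or common the effect is, so RdPro also needs checking.
3. **Plot each virus by itself.** Use percent infectivity = 100 × (serum well − background) / (no-serum well − background). Dividing one virus by another at this stage would hide a failing control.
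4. **Require a level curve near 100%.** Base the allowed deviation on no-serum replicates, since they show the assay's own noise. Reject an envelope with a dose-dependent decline. As a specificity control it would discredit good sera, and as a standard it would make neutralization look weaker. Halving the standard doubles apparent target infectivity.
5. **Interpret the pattern before blaming a sample.** Loss of VSV-G with steady RdPro, and no pre-immune activity against the target, leaves the titer valid. Loss of both controls suggests cytotoxicity or general inhibition. Pre-immune activity against the target suggests leftover inhibitors or previous exposure.
6. **Never divide by inhibited VSV-G.** If there is no alternative envelope, no-serum wells provide the normalization and paired pre-immune sera provide the test of specificity.
7. **Write expected curves and acceptance criteria last.** Revisit them whenever serum source or treatment changes, because the pilot covers only the conditions tested.

A VSV-G control already shown to be flat can stay. The concern has not been established for human sera or purified antibodies.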